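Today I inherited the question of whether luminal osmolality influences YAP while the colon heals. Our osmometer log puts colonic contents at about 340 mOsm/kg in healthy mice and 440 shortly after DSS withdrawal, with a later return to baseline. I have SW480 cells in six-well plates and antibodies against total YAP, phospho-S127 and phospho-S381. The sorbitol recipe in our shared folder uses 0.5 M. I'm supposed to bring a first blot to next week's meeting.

The log shows a rise of 100 mOsm/kg, which means about 0.1 M sorbitol. The folder recipe is five times that, and I can't simply scale its answer down. From 0.2 M upward, LATS increases inhibitory YAP phosphorylation. Around 0.1 M, OXSR1 can restrain the Hippo kinases through RhoB and F-actin, so phosphorylation decreases. I could end up presenting the wrong sign.

I'll pipette 222 µL of 1 M sorbitol, dissolved in medium, into each 2 mL well and harvest after 20 minutes. Controls get an equal volume of medium. I'm looking for both phosphosites to drop against total YAP, backed by higher CTGF and CYR61 RNA in sister wells. If the change is faint, I'll add replicates and hold the dose.

Support for this mild response is limited and other groups' results are mixed, so I need my own series of 0, 0.05, 0.1, 0.2 and 0.4 M, with timing and density fixed. Afterward I'll check that OXSR1 knockout removes the drop and the gene induction, and that NLK knockdown spares the drop.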